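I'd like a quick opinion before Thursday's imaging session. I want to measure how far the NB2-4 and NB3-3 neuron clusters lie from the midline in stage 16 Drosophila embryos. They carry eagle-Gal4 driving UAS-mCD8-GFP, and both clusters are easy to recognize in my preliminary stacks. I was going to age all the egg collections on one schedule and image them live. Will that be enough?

These late-delaminating lineages need their own stage 11 shock when labeling depends on heat-induced Flybow switching, which seems to occur only once the neuroblast has delaminated. Your GFP is driven directly by eagle-Gal4, so there is no recombination event to time, and one schedule is enough. Confirm stage 16 by morphology, mount the embryos consistently, and take stacks through the same segments. Measure from each cluster's center to the midline, average each cluster type within each embryo, and use embryos as your replicates.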